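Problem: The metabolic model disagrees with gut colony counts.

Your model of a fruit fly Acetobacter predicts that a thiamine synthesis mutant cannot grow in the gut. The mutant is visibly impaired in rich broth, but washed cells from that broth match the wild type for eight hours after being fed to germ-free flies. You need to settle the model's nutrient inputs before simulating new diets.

The usual first fix is to add a thiamine supply from the gut. That could distort the diet predictions, because cofactor retained from broth can support several doublings, even in cells that looked deficient there.

Before editing, grow both strains in defined medium with ample thiamine and with a dose that restricts mutant yield but preserves viability. Repeat the counts over more generations, with and without thiamine added back. A rescuable failure of only the depleted mutant supports the original model. Consider gut supply if depleted cells keep pace. Evidence for such masking is narrow, so let this test decide.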